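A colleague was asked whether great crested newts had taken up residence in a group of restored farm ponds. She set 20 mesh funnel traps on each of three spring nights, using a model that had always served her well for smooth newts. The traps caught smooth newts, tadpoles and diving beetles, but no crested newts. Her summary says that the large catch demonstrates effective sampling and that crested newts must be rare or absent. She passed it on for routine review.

First find out how often this trap catches great crested newts in ponds known to contain them. The conclusion depends on that rate, and neither a large mixed catch nor success with smooth newts supplies it. Species can differ in where they swim and what they will enter. Among mammals the gap can be about tenfold, as with Julia Creek dunnarts, which box traps detect far more readily than baited overhead white-flash cameras that record other species well. Evidence from other groups is mixed, so she should check for a gap in newts before assuming one.

If suitable records do not exist, she should alternate her funnels with another method, such as bottle traps, in the same occupied ponds during the same season. For each method, she can estimate p as the fraction of working trap-nights that yield a crested newt. Several newts entering one trap together should count as one detection.

Next she should calculate P = 1 − (1 − p)^60, the chance that her effort would have found a resident population. A hypothetical p of 0.1 gives over 99%, whereas 0.01 gives about 45%, and the buckets could be equally full of other animals in both cases. The effort required for probability C is ln(1 − C)/ln(1 − p).

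She should repeat the calculation with confidence limits on the detection count, for which Poisson limits serve if catches are few, and then with any uncertain identifications added. Recaptures, clustering and the small numbers likely in new ponds all make P optimistic, so further effort should be spread among ponds and visits. She should also check whether crowding by other animals is putting traps out of action.

Finally, the summary must give P beside the non-detection. If it is low, "rare or absent" should become "inconclusive", followed by a recommendation to resurvey using the method with the better crested newt rate.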